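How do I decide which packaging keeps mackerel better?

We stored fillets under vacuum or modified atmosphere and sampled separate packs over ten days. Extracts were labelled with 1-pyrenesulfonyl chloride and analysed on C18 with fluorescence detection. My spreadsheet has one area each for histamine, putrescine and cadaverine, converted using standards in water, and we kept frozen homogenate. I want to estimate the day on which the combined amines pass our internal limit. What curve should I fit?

Revisit the areas before fitting anything. With your reagent, completely labelled histamine can elute as three distant peaks that share a doubly labelled mass and excimer fluorescence. The other two amines give one each. Your histamine column may thus follow a variable share of the signal, while your cadaverine column may include some histamine. Either error can move the crossing day.

1. Prepare each amine separately at several concentrations, plus a reagent blank. Label with a few hundredfold reagent excess at about pH 9.6 and 60 °C for 15 minutes, then quench with proline.

2. Record the full gradient with excitation at 350 nm and emission near 486 nm. Accept peaks that are missing from the blank, rise with concentration and show excimer emission. Look for two histamine peaks ahead of putrescine and one just behind cadaverine. This pattern has had little independent confirmation, so let your own standard settle the count.

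3. If you can, confirm the masses. Protonated, doubly labelled histamine is near m/z 640, and a product lacking one label is 264 lower.

4. Tune the gradient until cadaverine and its histamine neighbour have a resolution of at least 1.5. Rerun any samples in which they merged.

5. Add all confirmed histamine areas together in every standard and sample.

6. Compare slopes in spiked mackerel and pure standards. Calibration in water can read severalfold low, and a 1,7-diaminoheptane internal standard cannot be relied on to fix that. If the slopes differ, spike portions before extraction, regress area on added concentration, and divide the intercept by the slope.

7. Measure recovery with separate spikes, since losses can remain after calibration in matrix.

Now total the three concentrations for each pack and plot them against time. If the rise is roughly exponential, fit ln(total) = a + bt over that phase for each packaging. The crossing day is (ln(limit) − a)/b, which you should report with a confidence interval.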